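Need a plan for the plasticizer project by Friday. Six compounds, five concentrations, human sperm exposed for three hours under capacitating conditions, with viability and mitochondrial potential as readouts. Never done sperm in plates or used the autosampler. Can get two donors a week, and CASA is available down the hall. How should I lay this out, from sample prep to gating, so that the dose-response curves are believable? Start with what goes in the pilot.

Pilot one compound at five concentrations on two donors, with untreated, vehicle, 10 µM FCCP, heat-killed, unstained and single-stain controls. Repeat vehicle wells at the start, middle and end, because drift while wells queue can mimic a dose response.

- Liquefy for 30 minutes, separate on a 40/80% gradient and resuspend in bicarbonate-buffered HTF with 0.3% albumin. Keep one albumin lot, since it binds plasticizers.
- Expose 200 µL at 5 million/mL, at 37°C in 5% CO2. Try 0.01 to 100 µM in tenfold steps, with 0.1% DMSO throughout and stocks in glass.
- Add 25 nM TMRM and 1 µg/mL Hoechst 33342 (violet or UV laser) for the last 30 minutes, then TO-PRO-3 before reading.
- Collect 10,000 sperm per well with gentle mixing and rinses. Rehearse with beads first.
- Gate on time, scatter, Hoechst and singlets, then report viability and median TMRM in live cells.
- Check CASA motility, clumping and the fraction gated at every pilot dose. In capacitating media, motile sperm can agglutinate and be gated out, so an immobilizing dose that frees them can seem to improve viability. How much this affects human sperm is uncertain.

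Proceed if FCCP collapses the signal and vehicle wells agree within about 10%. Otherwise, titrate TMRM or stagger smaller batches, respectively, with tubes as your fallback.

Vehicle viability should also be near or above total motility. If it's well below and you see clumps, use a fixable viability dye, fix, then disperse with 1% Triton X-100 followed by Accumax. Validate this stallion method against motility. TMRM needs separate, unfixed wells and will still miss clumped sperm.

Then run all six compounds in randomized duplicates (60 wells plus controls) on six donors over three weeks. Normalize to each donor's vehicle and treat donors as your replicates. Use CASA on vehicle and top doses, and for phthalates, consider the monoester metabolites that sperm encounter in vivo.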